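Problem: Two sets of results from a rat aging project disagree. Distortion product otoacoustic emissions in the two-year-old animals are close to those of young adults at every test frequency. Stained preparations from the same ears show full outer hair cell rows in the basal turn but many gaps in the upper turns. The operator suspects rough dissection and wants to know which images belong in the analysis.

Likely explanation: Both results may be correct. In well-hearing aged mice, emissions can barely change although about half, or even three quarters, of the local outer hair cells are gone, and the apex can be affected first. Survivors or more basal cells may sustain the signal. Whether the mismatch is as large in your rats can only be settled by counting.

Action: Never exclude a field because the ear had normal emissions. Judge dissection damage from the tissue itself, looking for tears or crushed edges. With phalloidin and myosin VI labeling, true loss typically appears as absent cell bodies beneath a surface sealed by supporting cell scars.

Tally outer and inner hair cells separately per 100 micrometers at measured positions along the whole cochlea. Divide each old density by the mean for young rats of that strain at that position, then multiply by 100. Recheck frequency assignments and fields bordering the gaps. If the loss holds up, report it by region alongside the maintained emissions. Quieter test tones in any remaining animals may expose a deficit.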